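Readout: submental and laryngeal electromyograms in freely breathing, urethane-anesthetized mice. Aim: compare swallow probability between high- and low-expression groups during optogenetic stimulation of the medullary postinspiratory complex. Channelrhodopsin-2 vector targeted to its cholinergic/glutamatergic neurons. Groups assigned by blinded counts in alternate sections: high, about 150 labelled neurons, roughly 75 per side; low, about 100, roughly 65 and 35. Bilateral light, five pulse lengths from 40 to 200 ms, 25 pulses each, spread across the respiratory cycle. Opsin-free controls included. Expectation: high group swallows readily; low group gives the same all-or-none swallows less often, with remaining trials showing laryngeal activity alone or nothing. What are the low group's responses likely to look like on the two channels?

The expectation rests on swallowing being produced by a pattern generator with a threshold. If fewer labelled neurons simply reach that threshold less often, the low group should show occasional stereotyped swallows, with submental activity leading the laryngeal peak and a duration largely independent of pulse length.

However, bursts on both channels could also arise without a swallow. The postinspiratory complex is not itself the swallow generator, and the anticipated laryngeal-only responses already assume that it can reach motor pools without triggering that generator. Nothing stated confines this route to the larynx, and submental muscles also take part in non-swallow airway movements. Opsin-free controls exclude effects of light and heat, but cannot exclude this opsin-dependent drive.

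The question is then whether the low group will reach threshold. Its total count is only a third lower, but the loss is lopsided, with one side nearly matching the high group and the other having less than half as many neurons. Bilateral light cannot restore that missing input. One side might suffice, as it does with strong sensory nerve stimulation, but that need not hold for a small central population given brief pulses. If triggering depends on summation across sides, most trials could fall short, and repeating them would not recruit more neurons. The counts alone cannot locate that threshold.

The five pulse lengths can separate these possibilities. A swallow should run its course whether the light lasts 40 or 200 ms, whereas direct drive should begin at a short, fixed latency and grow or lengthen with the pulse.

On balance, I expect the low group to show mostly weaker, graded, light-locked activity on both channels, lacking the normal swallow sequence, with few or possibly no true swallows. I would count a response as a swallow only if its sequence matches spontaneous swallows and its duration does not track the pulse.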